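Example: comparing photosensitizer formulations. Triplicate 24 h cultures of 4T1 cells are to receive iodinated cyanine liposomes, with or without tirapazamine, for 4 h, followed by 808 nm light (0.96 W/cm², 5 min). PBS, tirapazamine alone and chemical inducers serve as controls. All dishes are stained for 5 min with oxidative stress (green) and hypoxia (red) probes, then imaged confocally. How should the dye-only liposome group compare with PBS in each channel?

The cyanine absorbs at 808 nm, and its iodine atoms favor the triplet state that transfers energy to oxygen. The resulting singlet oxygen and downstream oxidants turn on the green probe. Their reactions also consume oxygen, which diffuses back only slowly through unstirred medium, so strong irradiation can make dye-loaded cells temporarily hypoxic and activate the red probe. Neither step needs tirapazamine, which exploits the hypoxia once it develops.

Could the laser produce these signals without the dye? The dose is substantial, at about 290 J/cm², but light must be absorbed to act, and cells and medium absorb very little at 808 nm. Water takes up roughly 2% per centimeter, which corresponds to warming of only about 1–2°C even with no heat loss. Unpigmented 4T1 cells also lack an efficient sensitizer at this wavelength, so there is no plausible route to comparable oxidant production or oxygen depletion. The laser alone is too weak an influence to change the comparison.

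With prompt staining and matched imaging settings, the dye-only liposome group should be brighter than PBS in both channels. It should show strong green fluorescence from photodynamic oxidative stress and increased red fluorescence from oxygen consumption, while the PBS cells remain dim in each.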